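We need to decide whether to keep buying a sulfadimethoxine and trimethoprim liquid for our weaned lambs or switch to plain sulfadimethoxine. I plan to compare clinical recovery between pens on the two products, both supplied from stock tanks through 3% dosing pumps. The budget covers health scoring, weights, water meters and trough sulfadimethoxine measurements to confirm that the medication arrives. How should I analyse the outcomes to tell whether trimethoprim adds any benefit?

First establish that the combination pens actually drink trimethoprim. A satisfactory sulfadimethoxine result cannot confirm that, because over nine tenths of the trimethoprim can go missing before the trough while the sulfonamide gets through and the stock looks normal. You could unknowingly compare sulfadimethoxine with itself.

Run a delivery check before enrolling pens. Measure both drugs in the tank and several troughs before renewal and around 1, 4, 8 and 12 hours later. Such losses are not well characterised across products, so only this will tell you yours. If trimethoprim stays low, try a weaker stock with a higher pump fraction, or another formulation, and remeasure.

Keep both assays running during the comparison. Calculate each drug's daily dose by adding up trough mg/L times L/kg drunk for every interval. Sample plasma too, because even swallowed trimethoprim barely reaches the blood of weaned lambs.

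Then compare outcomes with the randomised pen as the unit, allowing for the sulfadimethoxine dose. Without demonstrated trimethoprim exposure, similar outcomes speak only to this product as delivered, and cannot show that the drug itself is ineffective.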